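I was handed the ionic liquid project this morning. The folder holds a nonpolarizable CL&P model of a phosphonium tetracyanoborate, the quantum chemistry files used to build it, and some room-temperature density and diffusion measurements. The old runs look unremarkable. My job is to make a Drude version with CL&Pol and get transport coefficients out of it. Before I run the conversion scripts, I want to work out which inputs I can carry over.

Those old runs can't vouch for the anion charges. If they're CHELPG, adding Drudes could clump the anions and cut diffusion by a factor of about four to seven. I'll get atomic dipole moment corrected Hirshfeld charges from Multiwfn, average equivalent atoms, keep the full −1 and enter them before converting. I must also limit Lennard-Jones scaling to cation–anion pairs, or I could overshoot diffusion tenfold or more. This fix hasn't been tested widely, so I'll watch for growing anion–anion contacts and check against both sets of measurements.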